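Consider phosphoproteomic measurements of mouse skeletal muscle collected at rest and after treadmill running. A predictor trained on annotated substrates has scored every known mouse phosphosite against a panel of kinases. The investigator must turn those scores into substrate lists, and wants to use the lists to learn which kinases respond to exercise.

Each list contains the sites scoring above a threshold. Suppose two lists share C sites, while U sites belong to just one. Their Jaccard overlap is J = C/(C + U).

Tightening retains a fraction a of the shared count and changes the unshared count by a factor b, giving J′ = aC/(aC + bU). Overlap therefore rises exactly when a exceeds b.

Independent lists covering fractions p and q of sites give J ≈ pq/(p + q − pq), which falls as they shrink. This is why strictness seems helpful. Real models, however, may rank the same sites highest, allowing a to exceed b. Training on heavily studied sites is one unproven route to this. Human GPS 5.0 tyrosine models do converge between the 15% and 4% false-positive rates, even across families, but the direction in mouse must be measured.

The procedure follows. For each predictor and kinase class, compute J at low, medium and high stringency. Select the level with acceptable coverage and the fewest kinases reaching about 0.5 with another, then group those that remain. Check for study bias by asking whether sites in more databases receive more kinases at high stringency.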